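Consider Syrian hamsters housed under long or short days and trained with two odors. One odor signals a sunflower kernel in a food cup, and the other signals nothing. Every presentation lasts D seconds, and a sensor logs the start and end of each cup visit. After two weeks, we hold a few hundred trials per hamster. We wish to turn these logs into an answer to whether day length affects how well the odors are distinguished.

Suppose each trial evokes an unobserved expectation of food, A. We observe entries, percentage of time in the cup, and D minus first-entry latency. All are zero without activity, and starting inside follows a fixed latency rule.

For hamster i and measure j, write approximately x(ij) = b(ij) + g(ij)A + noise.

The gains g describe style. A hamster that sits waiting has a large time gain, whereas a restless visitor's may be near zero. In the latter, no transformation of time reveals learning. We therefore need all three measures, weighted individually.

To remove baselines and units, compute z = (x − mean)/SD within each hamster. Pool odors and sessions, since differences in A lie between them.

Because A moves the measures together, their direction of greatest variance estimates it. That is the hamster's first principal component, fitted without odor labels: PC1 = w₁z₁ + w₂z₂ + w₃z₃, with loadings w oriented toward approach.

Average by odor and session, then test day length × odor and its interaction with session.

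Gains can shift, drift can enter PC1, and individual weights make animals imperfectly comparable. Hence we also inspect and report every raw measure.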